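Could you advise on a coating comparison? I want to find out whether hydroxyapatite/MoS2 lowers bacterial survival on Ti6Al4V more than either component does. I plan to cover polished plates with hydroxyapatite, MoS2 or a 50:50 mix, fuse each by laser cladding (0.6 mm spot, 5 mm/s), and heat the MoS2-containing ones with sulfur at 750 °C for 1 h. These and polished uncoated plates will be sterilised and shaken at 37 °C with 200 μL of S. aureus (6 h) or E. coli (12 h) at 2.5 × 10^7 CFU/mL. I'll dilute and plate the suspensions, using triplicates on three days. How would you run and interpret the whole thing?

If this comparison misled you despite good controls, the likeliest step would be sampling only the liquid, because cells stuck to a plate would be scored as dead. Cladding roughens the surface, so the polished control cannot separate texture from chemistry.

Texture is unlikely to decide your question, though. Melt tracks from a 0.6 mm spot are far coarser than the nanoscale spikes that rupture bacteria, and all three coatings you are ranking are clad. Each sample receives 5 million cells, so even an apparent tenfold kill would require the surface to hold 90% of the population during shaking, and the mix would have to trap much more than either component. Modest losses are plausible, but differences that large are unlikely.

The sulfur treatment could also leave antibacterial residues. However, free sulfur is volatile at 750 °C, and MoS2 alone gets the same treatment, so residues are a weak explanation for the mix beating both.

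I would run it as planned, with equal exposed areas, identical rinsing and sterilisation, and sealed wells to limit evaporation. Count the starting inoculum, and gently sonicate some rinsed plates to check for attached survivors. Compare log CFU for the mix against each single coating, separately for each species. If it beats both across the three days, without a matching excess of attached cells, conclude that it is the more antibacterial coating as manufactured. Counts below the inoculum indicate killing, while counts merely below the control may reflect slower growth.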